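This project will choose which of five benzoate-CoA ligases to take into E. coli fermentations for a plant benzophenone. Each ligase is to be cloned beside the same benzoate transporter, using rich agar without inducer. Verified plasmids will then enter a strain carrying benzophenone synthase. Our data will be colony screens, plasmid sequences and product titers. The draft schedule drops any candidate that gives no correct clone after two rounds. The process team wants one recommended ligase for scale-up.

No ligase will be dropped for failing to clone beside the transporter alone. That rule could discard the best candidates. Basal expression, together with traces of benzoate derivatives from yeast extract, may trap CoA in thioesters that E. coli cannot clear. A ligase that scavenges substrate well could thus vanish from the comparison while a weak or damaged one advances.

First, we will review all intermediates for uptake and activation without CoA release, counting rich medium as a substrate source. A synthase waiting in the production strain gives the cloning strain no protection.

Second, and most importantly, all five plasmids will include benzophenone synthase from the moment transporter and ligase meet. It releases CoA and uses malonyl-CoA supplied by the host. Even low activity may cover the trace flux during cloning, so we expect these longer constructs to be easier to recover. The production strain can keep its own copy, provided all candidates share that arrangement.

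Third, repeated failure will prompt redesign instead of further colony sequencing. Any candidate still missing will be reported as unevaluated, with no titer assigned. Stronger repression and defined medium remain untested reserve options.

Fourth, each clone must show both functions before ranking, because losing either could have allowed it to survive. We will assay benzoyl-CoA formation in lysates. We will assess uptake from growth across a benzoate series against a matched transporter-free strain, both induced and uninduced.

Finally, we will rank verified strains by mean titer across independent cultures and recommend the leader, reporting the uncertainty and any gaps in the panel.

Support for this design is qualitative, CoA depletion has not been demonstrated, and rescue by this particular synthase is an expectation. We will probe the explanation by plating one synthase-free assembly on both rich and defined agar. Clone recovery will contribute nothing to the ligase ranking.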